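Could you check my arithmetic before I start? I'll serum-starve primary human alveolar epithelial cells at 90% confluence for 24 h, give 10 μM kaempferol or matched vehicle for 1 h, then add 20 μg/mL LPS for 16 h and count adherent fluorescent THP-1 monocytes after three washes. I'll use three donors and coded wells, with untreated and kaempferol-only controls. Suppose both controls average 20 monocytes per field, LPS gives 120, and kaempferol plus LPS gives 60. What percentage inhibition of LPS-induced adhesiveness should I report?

Let's put the induced part of the signal on the board first. LPS takes us from 20 to 120 monocytes per field, an increase of 100. With kaempferol present, it takes us from 20 to 60, an increase of 40. Each arm has its own measured baseline, so we aren't merely assuming that the background cancels.

Now we ask what else differs between those wells. Kaempferol could injure serum-starved cells, leaving less healthy epithelium for monocytes to stick to. To explain the whole drop by cell loss, we would need to lose roughly half the monolayer or more. That is unlikely at 10 μM, a modest dose for this flavonoid, and it should be obvious under the microscope. The unchanged kaempferol-only count also argues against it, although not conclusively, since monocytes can stick to bare plastic and injury might appear only together with LPS. A phase-contrast look at the combination wells when we count would cover gross damage.

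We could also have carry-over. Leftover LPS or kaempferol could act on the THP-1 cells themselves, and an effect on stimulated adhesion would not cancel against the resting baseline. However, it would need substantial residual compound acting within a short adhesion step. Rinsing the epithelium and adding the monocytes in fresh medium, as is usual, makes that a small concern.

Neither risk gives us a reason to alter the calculation, so we report 60% inhibition of LPS-induced adhesiveness: 100 × [1 − (60 − 20)/(120 − 20)]. The 50% we would get by comparing 60 directly with 120 is the reduction in total adhesion, which includes the baseline that LPS did not cause. With the real data, we calculate the percentage for each donor from that donor's own controls, then summarise the three values.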